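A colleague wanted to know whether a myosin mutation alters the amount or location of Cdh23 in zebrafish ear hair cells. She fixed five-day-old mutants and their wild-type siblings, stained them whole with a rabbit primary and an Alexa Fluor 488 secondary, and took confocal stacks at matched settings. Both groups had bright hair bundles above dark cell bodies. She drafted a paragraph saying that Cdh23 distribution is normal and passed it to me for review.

Most people would start with a conjugated secondary, as she did, because it gives a sharp, roughly linear signal. However, it can label bundles while missing the sparse Cdh23 in cell bodies, even in wild type. Impaired transport may still supply the bundles, so a mutant could lose most of its cell-body pool and look normal. Her wild-type cell bodies are blank, which means this stain cannot reveal a loss there.

I recommend repeating it with tyramide amplification. After the primary, she should do the following.

1. Give five 30-minute washes in PBS with 0.01% Tween-20.
2. Postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock.
3. Apply biotinylated anti-rabbit at 1:250 overnight at 4°C, then repeat the washes.
4. Premix avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100 in azide-free block, for 20 minutes, and apply for 25 minutes.
5. Give at least four 5-minute washes.
6. Develop for 20 minutes in fluorescent tyramide at 1:50 in prewarmed amplification buffer.
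7. Stop and wash repeatedly in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
8. Mount in antifade and image whole cells in roughly 0.8 µm confocal sections.

She should first adjust antibody dilution and development time on wild type until cell bodies clearly exceed background without the reaction plateauing, then treat both genotypes identically. Cytoplasmic signal should drop in Cdh23-deficient larvae, and omitting the primary will expose secondary binding and endogenous biotin or peroxidase.

Her original stain should run in parallel for the bundles, with each compartment scored separately. Tyramide is nonlinear and blurs fine puncta, so she should report relative differences without fold changes. Support for this approach is qualitative and narrow, and the paired stains will show whether it helps with her antibody.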